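A channel cast 40 µm deep in a water-softening polymer composite may be only 10–20 µm deep once soaked and heat sealed. Measuring it straight from the mold therefore overpredicts flow. Any inspection made before the last demanding step can approve something that will later fail.

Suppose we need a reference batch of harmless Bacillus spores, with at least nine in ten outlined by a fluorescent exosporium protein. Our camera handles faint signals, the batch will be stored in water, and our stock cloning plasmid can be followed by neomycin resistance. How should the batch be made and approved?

Approval by resistance would amount to measuring the unsealed channel, because expression and surface assembly remain untested. It would overstate labeling and could pass an unusable batch. Plasmid fusions can leave many spores dark, for unknown reasons, despite retention above 99%.

1. Integrate the fusion in single copy at the amylase locus, with its native promoter. Expect a dimmer signal, probably in over 90% of spores.
2. Select three hundred spores in brightfield, and score fluorescence against an untagged control.
3. Report the labeled fraction p with standard error sqrt(p(1 − p)/n), where n is the number scored.
4. Approve the batch on that fraction, and score each new preparation afresh.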